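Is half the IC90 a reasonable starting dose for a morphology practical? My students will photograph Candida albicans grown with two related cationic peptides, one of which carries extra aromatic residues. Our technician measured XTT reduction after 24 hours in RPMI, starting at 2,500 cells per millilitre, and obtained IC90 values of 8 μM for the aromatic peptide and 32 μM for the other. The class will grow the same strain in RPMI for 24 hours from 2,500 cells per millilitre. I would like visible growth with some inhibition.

**Best answer:** Yes, start at 4 and 16 μM, respectively. If the technician's curves show little growth at those concentrations, use one quarter of each IC90, which gives 2 and 8 μM.

Dosing such peptides becomes tricky when the only potency figures come from brief killing assays in low-salt buffer. Close relatives can then need very different corrections. A salt-sensitive peptide may require tens of times more in medium, whereas a salt-tolerant one may inhibit a sparse culture at its buffer killing concentration and need less than that to allow growth. Multiplying both by ten can leave one set of wells empty.

Your values were measured for each peptide in the medium, at the density and over the period the class will use. They already include those effects, so you need no salt adjustment or further pilot.

Have the students include untreated wells and neighbouring dilutions. Before taking photographs, they should confirm that treated cultures grew well, though less than controls, and that a viability dye shows mostly intact membranes.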